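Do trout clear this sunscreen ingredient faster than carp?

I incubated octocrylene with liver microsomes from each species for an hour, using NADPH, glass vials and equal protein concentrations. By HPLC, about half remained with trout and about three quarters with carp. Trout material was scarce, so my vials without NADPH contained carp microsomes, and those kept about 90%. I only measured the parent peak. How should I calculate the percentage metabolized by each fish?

**Best answer:** For trout, you can only write "about 50% recovered, fraction metabolized undetermined." Very hydrophobic compounds can disappear without being metabolized, possibly by sticking to surfaces. That loss can differ between microsome preparations by tens of percentage points, even in glass at equal protein. It could explain your whole trout result, so the carp control cannot justify even a tentative figure.

Repeat with both species, each with and without NADPH, plus a blank lacking microsomes. Extract everything identically, check time-zero recovery against the dose, and sample several early times. For each species, calculate:

NADPH-dependent depletion (%) = 100 × (parent without NADPH − parent with NADPH) / starting parent.

Your carp data already give about 15%, provided that difference clearly exceeds replicate scatter. Because their background loss is of similar size, metabolites quantified against authentic standards would be a better readout. Compare rates only while products rise linearly.

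Evidence for unequal backgrounds is narrow, and your two preparations might behave alike. Comparing their recoveries without NADPH will tell you.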